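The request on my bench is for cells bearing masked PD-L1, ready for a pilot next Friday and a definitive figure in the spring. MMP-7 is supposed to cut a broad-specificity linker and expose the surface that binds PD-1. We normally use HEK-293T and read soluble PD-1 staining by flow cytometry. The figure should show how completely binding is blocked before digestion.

These deadlines need different plans. Our usual cells express MMP-2, -11, -15, -16 and -17, so they may strip off most of the mask before I harvest.

For Friday, I'll apply a range of marimastat doses starting at transfection and pick the lowest harmless one at which background levels off. I'll wash it away immediately before a brief digest. I must label this as partial masking, because the plateau can still include host cleavage.

For spring, I want a line lacking all five enzymes, since deletion can remove the background that the inhibitor leaves. I'll request one, verify the loci and compare its unmasked PD-L1 output with parental cells. Then I'll transfect at about 70% confluence, feed Opti-MEM at 24 hours and collect at 48.

Support for this is limited and other groups' findings vary, so both rounds get a length-matched 3C control. Using staining normalized to expression, leak is (undigested − mock)/(unmasked − mock). If both linkers give equally low leak in drug-free parental cells, I can cancel the request.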